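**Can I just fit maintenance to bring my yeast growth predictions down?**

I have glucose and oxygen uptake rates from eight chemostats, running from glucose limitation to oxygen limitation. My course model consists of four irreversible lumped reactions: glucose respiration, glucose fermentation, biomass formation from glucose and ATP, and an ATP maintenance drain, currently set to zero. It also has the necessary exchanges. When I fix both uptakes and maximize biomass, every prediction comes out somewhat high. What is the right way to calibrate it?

Yes, go ahead and fit maintenance.

There is a case where that would be premature. Some genome-scale models, including Yeast 7, contain a loop through an unsupported mitochondrial aspartate transporter. It probably supplies energy without respiration, and it inflates growth at high glucose-to-oxygen ratios. Such a loop has to be closed before any fitting.

Your four irreversible reactions cannot form one. Both reactions that make ATP consume glucose, nothing regenerates glucose, and there is no mitochondrial transport at all. Meanwhile, your zero drain says that cells spend nothing on staying alive, which is an ordinary reason for predictions to run high.

1. Express both uptakes in mmol per gram dry weight per hour. Take each steady-state dilution rate as the measured growth rate.
2. Keep glucose and oxygen fixed at their measured values, checking your software's sign convention for uptake. With glucose alone constrained, the model would respire freely and miss the shift to fermentation.
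3. Choose a trial maintenance flux m, apply it to all eight cultures, and maximize growth in each.
4. Calculate E(m) = Σ(predicted growth − measured growth)². Increase m from zero in small steps and keep the value with the lowest E, rejecting any that makes a culture infeasible.
5. Plot predicted against measured growth. You want a slope near one and an intercept near zero. Correlation alone will not reveal an error of scale.
6. Plot the residuals against growth rate and against the glucose-to-oxygen ratio. If they show a trend, revisit the ATP cost of biomass and the ATP yield you assigned to respiration.

To see how well the calibration predicts, refit with one culture left out, predict that culture, and repeat for the others. Report those errors together with your fitted m and the range of conditions it covers.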